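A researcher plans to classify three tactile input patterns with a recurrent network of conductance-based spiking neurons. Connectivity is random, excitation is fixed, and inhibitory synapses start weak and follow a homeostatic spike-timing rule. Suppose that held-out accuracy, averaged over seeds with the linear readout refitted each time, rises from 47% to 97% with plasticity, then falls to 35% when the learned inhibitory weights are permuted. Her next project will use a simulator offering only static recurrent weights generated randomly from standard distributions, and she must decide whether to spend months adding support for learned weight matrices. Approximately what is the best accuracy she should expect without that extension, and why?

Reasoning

The tempting estimate is 35% to 47%, since both networks without correctly learned weights perform poorly. But I need to ask whether either represents the best random network. The 47% comes from deliberately weak inhibition, which probably leaves activity excessive and input differences obscured. That is one badly tuned setting.

The permutation looks more persuasive because it preserves the weight distribution. Refitting the readout excludes a stale decoder, and averaging over seeds makes bad luck unlikely. However, a homeostatic rule matches each neuron's inhibition to the excitation it receives. Strongly driven neurons can acquire very large inhibitory weights, and shuffling hands those to the wrong cells, potentially silencing some while others run away. Falling to near chance shows that this particular distribution needs its assignment. It does not show that every random distribution fails.

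What has the rule actually learned? It has no access to labels and mainly regulates firing rates, so its likeliest contribution is to put the network in a responsive, stable regime. Random networks can generally reach such a regime when inhibitory strength, weight spread and input gain are tuned, because recurrent inhibition adjusts dynamically to excitation. Separating just three patterns with a trained linear readout is also a modest demand on a reservoir. Very uneven excitatory drive could make individual balancing necessary, but nothing stated establishes that, and the readout needs only a subset of informative neurons.

I would expect the best tuned static network to reach roughly 90% or more, quite possibly matching 97%. The exact figure is a judgement, though I am fairly confident that 47% is far below the ceiling. She should postpone the extension and spend a few days sweeping inhibitory mean and spread, including narrow distributions, together with input gain, then score the chosen setting on fresh seeds and untouched test data. Only a large remaining gap would justify months of development.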